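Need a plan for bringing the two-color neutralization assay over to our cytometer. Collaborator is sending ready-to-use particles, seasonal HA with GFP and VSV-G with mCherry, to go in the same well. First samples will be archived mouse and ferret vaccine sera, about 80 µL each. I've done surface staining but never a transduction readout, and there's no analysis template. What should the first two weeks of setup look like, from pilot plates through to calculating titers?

I'd spend week one establishing particle doses and gates, and week two proving that the mixed assay matches the single-color ones. First ask your collaborator for their cells, protocol, positive serum, and any trypsin or neuraminidase requirements. Request mCherry particles bearing RdPro (a modified RD114 envelope) for the ferret sera, which can inhibit VSV-G nonspecifically even after enzyme and heat treatment. VSV-G should suit the mice. Confirm biosafety approval and that you have a 561 nm laser, since 488 nm excites mCherry poorly.

1. On days 1 and 2, seed about 10,000 to 15,000 cells per well in 96-well plates, then titrate each particle separately in twofold steps. Include untransduced wells and extra single-color wells for compensation.
2. On days 4 and 5, harvest at 48 to 72 hours, assuming lentiviral particles. Fix in 2% methanol-free formaldehyde for 20 minutes, or as locally approved, and collect 10,000 live singlets. Build the template from scatter, singlets, fixable viability dye (stained before fixing), then GFP against mCherry. Pick doses giving about 10 to 20% positive each, where the response is nearly linear.
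3. On day 8, compare single and mixed particles using positive and naive sera from both species. Treat sera beforehand with receptor-destroying enzyme overnight at 37°C, then 56°C for 30 to 60 minutes, to remove nonspecific HA inhibitors. Run eight threefold dilutions from 1:40 in duplicate, incubating with particles for an hour at 37°C. Include six virus-only wells. Neither control envelope is guaranteed, so test both and keep one that stays flat for each species.
4. On days 9 to 12, repeat independently and read both runs. Aim for titers within about twofold across formats and days. If mixing shifts them, lower the doses or use separate wells.
5. For each color, count all positive cells, including double positives. Subtract background, normalize to virus-only wells and fit a four-parameter curve, reporting the reciprocal dilution at 50% inhibition. Provisionally flag mCherry drops above 30%, and inspect the colors separately, because a ratio can hide toxicity and understates neutralization when the control is inhibited. If you only have VSV-G and ferret sera lower it, judge specificity from prebleeds against HA.

Hold the archived sera until the pilots pass. About 15 µL each should cover a duplicate run, and remember that enzyme treatment usually leaves serum already at 1:10.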